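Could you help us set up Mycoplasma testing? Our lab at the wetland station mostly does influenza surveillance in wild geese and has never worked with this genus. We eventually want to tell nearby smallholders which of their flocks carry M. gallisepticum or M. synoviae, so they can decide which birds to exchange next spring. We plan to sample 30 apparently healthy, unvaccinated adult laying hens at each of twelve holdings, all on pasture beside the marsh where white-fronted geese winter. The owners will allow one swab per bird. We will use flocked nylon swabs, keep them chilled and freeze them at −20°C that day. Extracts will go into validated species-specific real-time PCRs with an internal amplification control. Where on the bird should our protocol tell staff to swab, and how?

Both organisms colonise the upper respiratory tract, so the realistic choices are the trachea and the choanal cleft, the slit in the roof of the mouth. A cloacal swab, familiar from influenza work, would miss too many carriers, and a quick wipe of the mouth may collect too few epithelial cells.

Could the cleft be the wrong choice in healthy adults? Long-standing carriers may have low loads, but these organisms persist in the nasal passages, which open into the cleft. The trachea is also a good site, though it is harder to sample consistently and harder on the hen. Passing one swab through both adds handling for an uncertain gain.

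The cleft does collect feed, soil and harmless mycoplasmas, conceivably including some from geese. However, your species-specific assays should distinguish those organisms, and the internal control will reveal substantial inhibition. Freezing at −20°C would matter more for culture than for PCR, and live vaccine strains are not a concern in unvaccinated hens.

That leaves the chance of missing a lightly infected flock. With perfect detection, 30 negatives from a large flock with 10% prevalence would occur with probability 0.9³⁰, or about 4%. Rarer infections could easily escape.

I would specify the choanal cleft. Have one person hold the hen upright, wings restrained and chest free to move, while another opens the beak. Insert a dry, fine-tipped flocked swab into the cleft, avoiding the tongue and any feed. Rotate it gently against both walls along the length of the slit for about five seconds, so that it collects cells as well as mucus. Put it in its own labelled tube, then chill and freeze as planned.

I am confident this will detect most established flock infections with either species, but less so very recent ones. Change gloves and protective clothing and disinfect boots between holdings, since staff could carry mycoplasmas or influenza between them. Report negative flocks as “not detected on this date”, ideally retesting shortly before the spring exchanges.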